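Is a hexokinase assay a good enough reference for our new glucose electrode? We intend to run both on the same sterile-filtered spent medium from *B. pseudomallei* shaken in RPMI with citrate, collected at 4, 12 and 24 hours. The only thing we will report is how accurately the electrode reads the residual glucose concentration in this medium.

Yes, it is. Glucose measurements from these cultures become misleading when their decline is interpreted as carbon consumed, since much of the missing sugar lingers outside the cells for a while as gluconate. A consumption estimate would need both compounds.

Your question, however, is how much glucose is in the tube, and a glucose-specific reference answers exactly that. Split each sample, measure it both ways with suitable blanks and standards, and plot the differences across your working range. Accept the electrode if it agrees with the hexokinase assay within your chosen tolerance.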